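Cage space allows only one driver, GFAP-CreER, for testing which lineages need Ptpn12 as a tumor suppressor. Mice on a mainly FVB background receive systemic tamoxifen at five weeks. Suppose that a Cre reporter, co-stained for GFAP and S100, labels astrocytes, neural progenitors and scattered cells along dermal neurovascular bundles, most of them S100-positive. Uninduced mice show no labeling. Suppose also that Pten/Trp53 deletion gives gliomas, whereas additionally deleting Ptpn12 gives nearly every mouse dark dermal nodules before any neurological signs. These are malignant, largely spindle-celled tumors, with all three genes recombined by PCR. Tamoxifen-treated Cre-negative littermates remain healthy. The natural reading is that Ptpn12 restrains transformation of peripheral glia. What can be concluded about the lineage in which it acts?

If Ptpn12 restrains peripheral glia, we'd expect labeled cells along dermal nerves and spindle-celled tumors when it is lost, and we have both. The uninduced and Cre-negative mice argue against leakiness and tamoxifen effects, while the double mutants show that losing Ptpn12 matters. But PCR only tells us that the tumors came from cells with active Cre. Any lineage this driver reaches would give that result, and spindle shape is hardly specific.

So what else does it reach? Most of the labeled dermal cells are S100-positive, which leaves some that aren't, and those bundles contain vessels as well as nerves. A small, susceptible population could easily seed tumors in nearly every mouse.

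And why are the nodules dark? Ordinary nerve sheath tumors are pale. Melanoma or a melanotic Schwann cell tumor comes to mind, but FVB mice are albino because they lack functional tyrosinase. Unless the mixed background has restored pigment, which their coats would show, melanin won't explain it. That leaves blood as the likeliest source. A bloody, malignant, spindle-celled dermal tumor suggests angiosarcoma, perhaps arising from those S100-negative cells. A nerve sheath tumor could hemorrhage, but consistently dark nodules fit a vascular tumor more naturally.

Nor can we say Ptpn12 is dispensable in astrocytes or neural progenitors, since the skin disease may simply outrun any effect on gliomas.

I'd conclude that Ptpn12 suppresses dermal tumors when Pten and Trp53 are absent, in a lineage that is still unidentified and that I suspect is endothelial rather than glial. Before naming it, I'd stain the tumors for ERG and CD31 alongside SOX10, scoring the malignant cells themselves, and check whether reporter-positive cells in tumor-free skin carry those endothelial markers. Neither needs another driver.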